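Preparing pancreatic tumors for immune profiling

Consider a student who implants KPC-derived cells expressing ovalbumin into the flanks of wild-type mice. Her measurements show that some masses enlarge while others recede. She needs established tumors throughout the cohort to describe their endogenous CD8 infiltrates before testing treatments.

Early CD8 immunity can defeat even an increased cell dose. One 200 µg intraperitoneal injection of depleting anti-CD8 at implantation can instead secure tumors throughout the cohort. Roughly three weeks later, recovered CD8 cells infiltrate densely and carry exhaustion markers. Evidence across lines is lacking, so an isotype-controlled pilot is advisable.

Treatment experiments also require undepleted, treated controls and CD103 staining of both groups' tumor-specific cells. Briefly suppressing the implantation response can abolish cures by radiation plus anti-CTLA4, although that combination has not been tested starting three weeks after depletion.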